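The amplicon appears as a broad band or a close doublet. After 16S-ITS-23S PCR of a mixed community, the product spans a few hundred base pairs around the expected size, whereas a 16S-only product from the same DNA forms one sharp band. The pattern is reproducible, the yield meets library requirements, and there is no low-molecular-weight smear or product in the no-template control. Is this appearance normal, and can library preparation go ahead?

Yes, this is normal, and library preparation can go ahead. The 16S gene is close to the same length in most bacteria, so it gives a sharp band. The ITS varies by hundreds of base pairs between species, and often between operon copies in one genome, partly because some spacers carry tRNA genes. A mixed community therefore gives a broad band or doublet. Reproducibility, adequate yield and a clean no-template control all support this explanation, and the PCR needs no further optimisation.

The main aim now is to preserve that spread, because different lengths represent different organisms:

- Purify the whole product with beads, typically at about 0.6× or the ratio in the library protocol. Cutting out one band or applying tight size selection would bias the community profile.
- Mix gently and avoid overdrying the beads, since long fragments are slower to elute.
- Quantify by fluorometry and use the middle of the band to calculate molarity. At 4.5 kb, 100 fmol is about 300 ng. Pooling equal masses is adequate when samples have similar size ranges.
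- Start with a generous read length filter, such as 3,000 to 6,000 bases for a product of about 4.5 kb, and inspect the histogram before narrowing it.

After sequencing, expect several read length peaks matching the gel, with different taxa dominating each. Samples with different communities may also show different band patterns, so there is no need to repeat a PCR because it differs from its neighbours. Keeping the gel image makes it easy to confirm that no size class was lost during preparation or filtering.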